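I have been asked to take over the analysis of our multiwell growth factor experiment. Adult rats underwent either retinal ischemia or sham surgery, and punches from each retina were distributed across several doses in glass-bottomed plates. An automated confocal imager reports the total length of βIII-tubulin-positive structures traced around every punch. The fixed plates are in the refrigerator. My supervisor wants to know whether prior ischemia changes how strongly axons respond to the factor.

Before fitting any dose curve, I need a GFAP channel so that I can separate axons from glia. Müller cells and astrocytes migrate more from ischemic retina, and some make βIII-tubulin. The tracer can follow their processes too, inflating length just as they would inflate area. If the factor also affects migration, an apparent axonal dose response could be glial.

First, I will stain the plates for GFAP and nuclei, then acquire tiles around the whole rim of each attached punch, checking that punch sizes match.

Second, I will accept as axons only thin, continuous traces that are tubulin-positive and GFAP-negative. Broad, star-shaped cells with tubulin around the nucleus should be easy to reject. Elongated glial processes rooted in the punch are harder, as they often have no visible nucleus and could pass a shape filter.

Third, I will inspect optical sections wherever the channels overlap. Axons often grow along glia, so automatic subtraction of the GFAP mask would cost me real fibers, particularly in the ischemic wells.

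Fourth, with surgery and dose concealed, I will count accepted axons passing through a ring 200 µm beyond the rim. Each crossing must meet the GFAP rule, because distance is no guarantee against glia.

Fifth, I will divide the GFAP area outside each punch by the punch area and tally double-positive cells separately.

Finally, I will average the counts for each retina and dose, ideally over five to eight punches. Doses can be compared within rats, but ischemia and sham must be compared between rats.

I do not know how much of the old readout is glial. I will sort its traces into axonal, glial, and uncertain sets, then see whether the axonal effect holds with and without the uncertain ones and agrees with my counts. Whatever survives will describe growth in culture only.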